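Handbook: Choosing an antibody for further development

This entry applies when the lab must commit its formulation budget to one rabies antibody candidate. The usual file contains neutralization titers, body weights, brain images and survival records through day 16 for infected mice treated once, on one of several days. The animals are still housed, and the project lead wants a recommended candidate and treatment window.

1. Keep the ranking provisional and follow the mice for months. A candidate that merely delays rabies can look perfect on day 16, and immunocompetent mice can die five to ten weeks after infection.
2. Keep imaging the inoculation site, spine and brain. Virus can resurge two to three weeks after treatment, and brain signal may precede illness.
3. Measure half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). Keep watching even when plenty remains, since rebound can occur anyway.
4. Include treated mice lacking adaptive immunity and an equally neutralizing, Fc-disabled antibody. These reveal host contributions that titers miss.
5. Test apparent cures by quantitative RT-PCR, because imaging misses low burdens.
6. Rank candidates by long-term survival at each dosing time, treating small groups cautiously. Expect earlier treatment to do better, although limited evidence allows exceptions.
7. Confirm the window with our own virus and dose before spending the budget, because laboratories disagree on these patterns. No mouse window justifies delaying human post-exposure prophylaxis.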